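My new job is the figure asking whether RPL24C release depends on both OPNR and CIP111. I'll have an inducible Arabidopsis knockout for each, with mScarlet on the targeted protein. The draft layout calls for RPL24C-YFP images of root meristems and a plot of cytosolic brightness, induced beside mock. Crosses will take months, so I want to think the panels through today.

That plot would point the wrong way. Either knockout reduces cytosolic RPL24C-YFP from a starting level roughly matching the nucleolus. A reader would see no retention, although the untagged protein piles up in cytosolic 60S fractions from OAP1 and CDC48D knockout callus. I can't blame masking or the tag in the legend, as both are only possibilities.

The important change is therefore the pollen donor, which should carry YFP-NOG1-1. BUD20-YFP can be my backup. Both gain cytosolic signal in these knockouts.

Once the lines are ready, seedlings get 5 µM β-estradiol or mock treatment on day five. Three days later I'll check for mScarlet loss and capture several roots per group with one saved configuration. I'll plot cytosol minus background, showing every control root so that any increase can be judged against their range.

That panel only speaks indirectly about RPL24C. For a second, I'll extract callus without detergent six days after induction, run 15% to 60% sucrose gradients, and compare 60S mass spectrometry intensities with wild type, normalized to total signal. I'll start the crosses this week.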